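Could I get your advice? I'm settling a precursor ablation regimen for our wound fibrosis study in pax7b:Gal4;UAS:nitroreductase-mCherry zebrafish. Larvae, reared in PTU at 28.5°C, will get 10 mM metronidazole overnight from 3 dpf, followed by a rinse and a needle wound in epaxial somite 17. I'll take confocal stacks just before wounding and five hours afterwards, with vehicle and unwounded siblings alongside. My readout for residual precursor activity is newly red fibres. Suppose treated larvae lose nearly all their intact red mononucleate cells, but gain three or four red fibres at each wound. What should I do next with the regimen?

Your decision turns on whether a fibre can become red without a living precursor contributing to it. Surviving cells are possible, since Gal4/UAS expression can be mosaic and cells with little nitroreductase would escape metronidazole. But those cells would also carry little mCherry. To brighten three or four large fibres at every wound, they would have to arrive, fuse and support reporter production and maturation within five hours. That is a tight schedule, and building new fibres takes considerably longer.

Your pre-wound stacks should exclude fibres that were already labelled by earlier fusion, provided the imaging settings match. Pigment is also an unlikely explanation, because PTU suppresses melanin, and red-labelled xanthophores sit superficially and look nothing like fibres. Neither gives much reason to change the treatment.

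The needle itself matters more. It tears fibre membranes in tissue where you have just killed cells full of a stable fluorescent protein, and it may also rupture previously labelled fibres. Released mCherry could enter damaged neighbours and be trapped as they reseal, making them newly red within hours without any precursor activity. Injured fibres can also become autofluorescent. Your unwounded siblings have no torn membranes, and your vehicle siblings retain their precursors, so neither control separates these effects from true fusion. Red fibres appearing quickly along the needle track, despite almost complete loss of intact red mononucleate cells, fit an injury artefact well. Stronger or longer dosing would then leave the signal in place while adding toxicity that could distort your fibrosis results.

I would keep 10 mM overnight and stop treating five-hour red fibres as evidence of failed ablation. Before fixing the regimen for the study, stain one treated and one vehicle cohort for Pax7 at about 48 hours after wounding, counting positive cells in the injured myotome. This will reveal survivors whether or not they express the reporter. I'm fairly confident that escalation is unjustified now, though less certain how the dye gets into those fibres.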